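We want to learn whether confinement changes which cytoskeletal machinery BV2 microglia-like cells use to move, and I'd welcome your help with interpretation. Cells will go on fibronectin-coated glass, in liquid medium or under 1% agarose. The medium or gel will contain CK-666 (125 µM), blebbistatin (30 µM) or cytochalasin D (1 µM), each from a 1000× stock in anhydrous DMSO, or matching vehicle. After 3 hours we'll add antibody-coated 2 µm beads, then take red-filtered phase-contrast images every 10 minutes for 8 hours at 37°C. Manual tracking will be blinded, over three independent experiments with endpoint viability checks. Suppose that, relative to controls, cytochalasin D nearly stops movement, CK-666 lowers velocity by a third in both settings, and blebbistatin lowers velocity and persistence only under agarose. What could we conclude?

Your 1000× stocks put 0.1% DMSO on the cells for about 11 hours, so it is worth asking whether the solvent shifts migration. That concentration is generally well tolerated, with effects on motility usually becoming a concern nearer 1%. Each setting also has its own matching vehicle control, so any small shift is shared by treated and control cells. DMSO would not explain an effect specific to blebbistatin under agarose, and you can read the differences as drug effects.

Near arrest with cytochalasin D shows that movement requires actin polymerization in both settings. The one-third slowing with CK-666 indicates that Arp2/3-mediated branching contributes to speed to a similar degree in each, with substantial movement remaining under inhibition.

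Blebbistatin separates the two conditions. In liquid, the cells maintain speed and persistence when myosin II is inhibited, whereas under agarose they need its activity to sustain both. That fits a role for contractility in moving the cell body against resistance and maintaining front-rear polarity, although tracking alone does not distinguish those mechanisms. Your red illumination avoids blebbistatin's blue-light inactivation and phototoxicity. Support the comparison by testing the drug-by-confinement interaction, using independent experiments as the replicates.

With viability preserved, you could conclude that confinement under agarose makes BV2 migration more dependent on myosin II, while the requirement for actin polymerization and the partial contribution of Arp2/3 are common to both settings.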